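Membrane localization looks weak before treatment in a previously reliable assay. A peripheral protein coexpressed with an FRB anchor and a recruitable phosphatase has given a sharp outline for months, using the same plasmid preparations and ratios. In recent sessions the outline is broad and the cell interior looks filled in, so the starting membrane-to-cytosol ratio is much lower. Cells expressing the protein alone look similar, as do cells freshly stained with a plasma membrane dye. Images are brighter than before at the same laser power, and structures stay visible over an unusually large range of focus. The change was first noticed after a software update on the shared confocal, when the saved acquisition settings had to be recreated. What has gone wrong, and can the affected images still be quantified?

The pinhole is almost certainly too wide, having been reset when the settings were recreated. A thicker optical section collects light from the top and bottom membranes, giving brighter images, filled interiors and greater depth of focus. The dye result confirms that the problem lies in the imaging.

Compare the metadata of an old and a new file, checking objective, pixel size and detection bands as well. Set the pinhole to its old value, or 1 Airy unit, in every channel, then image one dye-stained cell at both settings. The outline should sharpen immediately. If the setting was already right, ask the facility to check pinhole calibration with beads.

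The affected images cannot give membrane-to-cytosol ratios comparable with your earlier data, and no simple correction will rescue them, because the contamination depends on cell shape. Unsaturated time courses, normalized to each cell's baseline, can still show whether release occurred and roughly when. However, its size will be underestimated and a weak response could be missed, so analyse these sessions separately and repeat anything needed for final numbers.

Once it is fixed, reload settings from a good old image if the software allows, and warn the other users.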